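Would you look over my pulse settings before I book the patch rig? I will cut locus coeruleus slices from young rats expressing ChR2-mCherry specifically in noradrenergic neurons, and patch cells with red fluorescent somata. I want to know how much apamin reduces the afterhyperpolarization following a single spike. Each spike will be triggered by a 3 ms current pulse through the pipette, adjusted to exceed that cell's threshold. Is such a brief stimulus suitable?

Yes, it is. Brief pulses cause trouble in rat locus coeruleus when they are pulses of light and a prompt spike decides whether a cell counts as expressing opsin. Slowly responding cells then get left out. In that kind of experiment, one extends the light to as much as a second and, as findings vary among labs, checks that unlabelled cells are not excited.

Your stimulus comes through the pipette, and you set its strength for each neuron. You also identify the neuron by seeing its fluorescence. Neither entry into your sample nor spike timing depends on how quickly a cell responds to light, so a neuron that would be slow under a laser is as usable as any other.

Run the standard protocol. Patch a red cell, balance the bridge and hold it just below spontaneous firing. Trigger single spikes with your 3 ms pulses, allowing full recovery between them. Then wash in apamin, repeat at the same membrane potential, and compare the averaged afterhyperpolarizations within each cell.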